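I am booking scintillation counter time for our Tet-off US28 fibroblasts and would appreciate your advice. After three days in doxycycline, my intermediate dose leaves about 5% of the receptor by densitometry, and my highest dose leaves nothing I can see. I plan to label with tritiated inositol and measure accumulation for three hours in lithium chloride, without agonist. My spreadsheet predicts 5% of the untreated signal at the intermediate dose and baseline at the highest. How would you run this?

Build a measured curve of signal against protein, and use it to replace your spreadsheet's proportional predictions. US28 can show what looks like a large receptor reserve with no agonist present. Losing nine tenths of it typically costs only about half the signal, so your intermediate dose could leave a third or more. Your highest dose may also leave substantial activity despite the blank lane.

Cover 1–1000 pg/ml doxycycline plus an untreated condition, filling in wherever expression falls sharply, perhaps between 10 and 100 pg/ml. At each dose, set up parallel wells for signaling and protein. Load serial dilutions of untreated lysate and take several exposures, so you can quantify weak bands and report missing ones as below a known limit.

Report each well as inositol phosphate counts over total incorporated label. Obtain the baseline from fibroblasts lacking US28 altogether, since leaky expression at your highest dose could still produce signal. The surviving fraction is S = (treated − background)/(untreated − background).

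Graph S against the surviving protein fraction, R, and interpolate. You can fit S = R(1 + K)/(R + K), with K being the relative expression at half the plateau. A provisional K of 0.1 predicts about 0.37 for your R of 0.05. Replace that K with your fitted value, and check agreement at the lowest expression levels.

Next, verify that the leftover activity disappears with a null or coupling-defective receptor. Also sample several times after adding lithium chloride, because three hours may deplete labeled substrate and flatten your top readings. If you need a truly inactive condition, use a knockout.

Treat my numbers as starting guesses. They have a small evidence base and reflect rough measurements of total rather than surface receptor. Downstream saturation is a plausible but unproven explanation, and a clone that starts with little US28 may respond more proportionally.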